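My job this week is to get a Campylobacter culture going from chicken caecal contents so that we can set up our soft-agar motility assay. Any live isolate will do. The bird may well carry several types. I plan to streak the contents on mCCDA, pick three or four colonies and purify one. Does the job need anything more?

Colonies picked from a mixed caecal sample can all be one type while other abundant types go unpicked on the same plate. That matters when someone uses them to name the dominant type or to claim that a bird carries only one, and for those questions I would sequence the sample directly.

Here I only need a living isolate. A minority type will serve as well as the commonest, and I am making no claim about composition. I will pick my few colonies, purify and confirm one, and use it for the motility assay.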